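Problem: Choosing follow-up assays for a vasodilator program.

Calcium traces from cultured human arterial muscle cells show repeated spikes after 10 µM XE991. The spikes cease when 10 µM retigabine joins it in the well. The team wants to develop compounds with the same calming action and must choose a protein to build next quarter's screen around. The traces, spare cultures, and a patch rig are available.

Most people would first order a calcium channel panel, reasoning that Kv7 was already blocked. That could send the whole screen after the wrong protein. About half of the current through Kv7.5-containing channels escapes 10 µM XE991, and retigabine can amplify it beyond the untreated level. Kv7.4 is inhibited far more thoroughly and shows little rescue.

Before committing:

1. Establish the dominant subunit in these cultures by quantitative PCR, backed by immunostaining.
2. Most importantly, measure the block. Clamp cells and record Kv7 current with vehicle (Iv), XE991 (Ix), and the combination (Ir). A value of (Ir − Ix)/(Iv − Ix) near one indicates full recovery.
3. Monitor voltage and calcium together while increasing XE991. Action through Kv7 should repolarize cells as the spikes end, and should fade with stronger block.

If it fades, build the screen around the Kv7 subunits you found, keeping a counterscreen for other actions. If it persists after confirmed near-total inhibition, order the panel. Published results are mixed, so base the purchase on your own recordings.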